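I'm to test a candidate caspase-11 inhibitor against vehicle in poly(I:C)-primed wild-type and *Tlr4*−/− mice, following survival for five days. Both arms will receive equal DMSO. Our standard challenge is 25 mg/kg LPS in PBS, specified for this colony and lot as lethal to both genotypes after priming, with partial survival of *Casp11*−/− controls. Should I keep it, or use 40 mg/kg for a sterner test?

Solvent effects come to mind first, but the DMSO is matched. The subtler issue is that I'm reading a target from a rescue, and an outcome with two prerequisites can be prevented through either. In primed mice given moderate LPS, death can still require TLR4, which lets a TLR4 blocker pose as a caspase-11 inhibitor.

For that to happen, losing TLR4 has to be enough to save an animal. At our standard dose, with these mice and this lot, it isn't: the TLR4 knockouts succumb. Five days also covers their slower decline, and caspase-11 knockouts still have an advantage for the compound to match.

Going to 40 mg/kg would remove no further ambiguity and might erase that advantage. I'll keep 25 mg/kg and run the comparison as written.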